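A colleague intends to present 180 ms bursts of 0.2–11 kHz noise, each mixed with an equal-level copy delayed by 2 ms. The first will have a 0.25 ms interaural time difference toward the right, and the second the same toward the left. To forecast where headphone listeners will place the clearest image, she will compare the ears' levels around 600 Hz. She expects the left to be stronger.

A forecast of left would put the image on the wrong side. That band does favor the lag, but others favor the lead, which listeners mostly report at this delay. She should plot level differences over the entire spectrum. To find the overlap's pull, she should histogram instantaneous interaural time differences in 0.2–1.5 kHz bands, weighting them by 1/(1+exp(−z)) multiplied across ears, with z the standardized envelope derivative. This stresses rises, as hearing likely does, and the histogram's shift gives the direction. Her forecast should be mostly right.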